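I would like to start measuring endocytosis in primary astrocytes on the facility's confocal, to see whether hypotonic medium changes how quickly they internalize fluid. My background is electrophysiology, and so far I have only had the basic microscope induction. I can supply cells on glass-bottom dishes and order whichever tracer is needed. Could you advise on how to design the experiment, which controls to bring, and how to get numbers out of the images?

I'd compare short pulses of lysine-fixable 10 kDa Alexa Fluor 488 dextran, then fix, which makes the imaging easier.

1. Prepare HEPES saline with reduced NaCl at about 200 mOsm, and the same solution restored to 300 with mannitol, so only osmolarity differs.
2. Apply each for 10 minutes at 37°C, with 1 to 2 mg/mL dextran for the final 1, 3, 5 or 10. Dextran can exit within minutes, so longer pulses may hide changed entry.
3. Wash four times ice-cold and fix in 4% formaldehyde for 15 minutes, without detergent.
4. Bring no-dextran and on-ice controls for autofluorescence and surface binding. Diffusely filled cells indicate membrane damage, so count them separately.
5. Check whether swelling alters exit: preload untreated cells, wash, and follow loss in each solution, especially over the first 5 minutes.
6. Ask the facility to save settings for whole-cell stacks: 63x oil, 1 Airy unit, 0.5 µm steps, no saturation.
7. In Fiji, sum slices, outline 30 cells per dish, and measure background-subtracted integrated intensity, since swelling distorts means. Compare initial, linear slopes across at least three independent cultures.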